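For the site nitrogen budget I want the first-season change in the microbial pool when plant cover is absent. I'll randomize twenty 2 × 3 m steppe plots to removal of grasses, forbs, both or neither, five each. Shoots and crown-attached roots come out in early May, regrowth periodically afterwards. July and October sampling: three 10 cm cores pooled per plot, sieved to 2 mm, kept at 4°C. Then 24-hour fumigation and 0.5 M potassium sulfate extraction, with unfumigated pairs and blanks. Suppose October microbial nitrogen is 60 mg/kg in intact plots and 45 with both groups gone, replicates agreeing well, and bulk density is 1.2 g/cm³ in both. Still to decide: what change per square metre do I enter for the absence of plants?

The top 10 cm holds 120 kg of soil per square metre, so a 15 mg/kg difference corresponds to 1.8 g N/m².

Fumigation-extraction was developed largely on agricultural soils and assumes that the cells lysed are microbial. Steppe topsoil is richer in fine roots, and living fragments passing the sieve would inflate the intact plots' values. Explaining the whole difference, however, would take several grams of live root per kilogram of sieved soil. As a rough estimate, 0.5–1 g/kg at 1% nitrogen, with a tenth to a fifth released, contributes 1–4 mg/kg after conversion. Most roots stay on the sieve, and picking out visible fragments reduces this modest bias further.

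Pulling crowns could also disturb the microbes. That pulse should last days to weeks, whereas October is five months later and subsequent weeding is light, so it is unlikely to sustain a 25% deficit. Decay of the remaining roots is part of the first-season response being sought.

The entry is about −1.8 g N/m² (−18 kg N/ha) for 0–10 cm in October, relative to intact plots, provided 60 and 45 already include the extraction-efficiency correction. It represents a smaller microbial pool, and the nitrogen has not necessarily left the site.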